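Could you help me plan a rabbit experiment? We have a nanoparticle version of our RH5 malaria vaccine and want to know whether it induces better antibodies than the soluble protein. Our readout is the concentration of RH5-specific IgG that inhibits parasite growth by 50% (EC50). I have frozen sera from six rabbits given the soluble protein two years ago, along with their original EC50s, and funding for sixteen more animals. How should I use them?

Most people would give every new rabbit the nanoparticle and run the frozen sera alongside. That controls assay drift, but potency per microgram of specific IgG can differ two- to threefold between cohorts given an identical vaccine. Retesting old sera preserves that difference. The evidence is limited to small groups and one antigen, and the direction is unpredictable.

Instead, randomize one batch among nanoparticle, soluble protein on its original regimen, and negative controls. Use one facility, the same period and equal intervals from last dose to bleed. Check whether sixteen animals suffice: with n per group and a between-animal standard deviation s of log EC50, the confidence half-width is t × s × √(2/n), where t is Student's critical value.

Measure specific IgG together, fit one EC50 per rabbit, and report the geometric mean ratio between the new vaccine groups with its confidence interval.

Run the frozen sera separately labeled. Departure from their original values suggests drift or storage damage. If they hold but differ from the fresh soluble-protein group, suspect a cohort or lot effect.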